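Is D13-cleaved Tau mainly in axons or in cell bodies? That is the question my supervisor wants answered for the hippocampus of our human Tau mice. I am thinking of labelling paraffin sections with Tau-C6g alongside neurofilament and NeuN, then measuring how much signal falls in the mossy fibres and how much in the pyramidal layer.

I should put wild-type hippocampus through the stain before mapping anything. Tau-C6g labels paraffin brain sections from wild-type mice, whose Tau by available accounts lacks the epitope. Overlap with an axonal marker would show where the signal lies without identifying it as cleaved Tau.

My first run will contain wild-type brain, transgenic brain and a positive control, each as adjacent sections with and without Tau-C6g. I will sort out any background in the latter first. If the wild-type hippocampus still lights up, the stain cannot answer this question, however neat the pattern looks.

If it is dark and the transgenic tissue stains, I will preadsorb the antibody with Caspase-6-digested recombinant Tau and, separately, with undigested Tau. The signal must disappear with the digest alone.

A blot would not supply the cellular location, and a negative one would not exclude the fragment. I will therefore measure axons against cell bodies only if the stain passes both tests, and otherwise tell my supervisor that we need another method.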